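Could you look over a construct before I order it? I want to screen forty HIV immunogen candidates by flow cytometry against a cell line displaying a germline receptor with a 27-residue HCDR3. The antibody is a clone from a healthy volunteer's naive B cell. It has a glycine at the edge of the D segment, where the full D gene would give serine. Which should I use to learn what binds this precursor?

Most people would first try the sequence as cloned, and here they would be right. Searching repertoires for the commonest residue is useful when you must guess a mutated antibody's germline junction, since unexposed people may favor neither the mature nor the D-encoded option. Your clone comes from a naive cell, so you have observed the unmutated junction itself and have no guess to make. Check surface expression, include receptor-negative cells as a control, and run all forty candidates against the construct with glycine.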